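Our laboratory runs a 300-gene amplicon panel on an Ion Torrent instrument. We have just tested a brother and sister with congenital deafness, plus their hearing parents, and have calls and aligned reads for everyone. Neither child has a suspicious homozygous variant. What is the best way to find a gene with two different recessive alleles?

Start with the children, listing every panel gene where they share two or more rare heterozygous variants. Use the parents only afterward, to phase and rank. Ion Torrent calling struggles at homopolymers, so a carrier parent can be reported as reference, and insisting on one call per parent would erase that gene.

When a shared variant appears in neither parent, inspect their reads before dismissing it. Reads like the children's favor inheritance, poor coverage is inconclusive, and the same signal in unrelated samples suggests an artifact. Check surviving pairs in all four people by Sanger sequencing.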